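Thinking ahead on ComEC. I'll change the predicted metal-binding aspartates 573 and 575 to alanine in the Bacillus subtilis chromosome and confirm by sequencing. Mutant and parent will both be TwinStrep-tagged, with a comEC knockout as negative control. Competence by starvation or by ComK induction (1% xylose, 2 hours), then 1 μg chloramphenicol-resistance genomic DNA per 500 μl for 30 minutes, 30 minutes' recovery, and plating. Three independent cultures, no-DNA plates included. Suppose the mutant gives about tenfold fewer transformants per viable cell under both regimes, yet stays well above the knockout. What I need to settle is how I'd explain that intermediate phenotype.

ComEC provides the membrane channel for incoming DNA and also carries a C-terminal metallo-β-lactamase-like domain, thought to degrade the non-transforming strand. A knockout removes both functions. Replacing two metal-binding aspartates should disable the nuclease while potentially leaving the channel intact, so the two strains need not have the same phenotype.

One alternative is that fewer mutant cells become competent. Seeing the same deficit after starvation and after direct ComK induction makes an upstream regulatory defect unlikely. The tag is shared with the parent, and normalising to viable cells accounts for differences in cell number. The short recovery may reduce absolute colony counts, but should do so similarly in both strains.

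The more serious alternative is that the substitutions destabilise ComEC, leaving fewer working channels. To explain the whole result, the amount of functional protein would probably have to fall severalfold or more. Removing two neighbouring carboxylates from a metal site often leaves the fold intact, so this is the less likely explanation, though transformation counts cannot exclude it. A Strep-tag blot of membrane fractions from competent mutant and parent cells would test for such a loss directly.

The best explanation is that the metal site is important for efficient transformation but is not essential for DNA passage. The mutant probably retains its channel but is poor at degrading one strand so that the other can enter, leaving about 10% of parental transformation. That remainder could reflect slower strand separation and uptake without degradation, help from another nuclease, or a little residual catalysis, and these data do not distinguish among them. The tenfold figure describes transformation under these conditions and does not mean that 10% of nuclease activity remains. With comparable protein levels on the blot, the result can reasonably be presented as a separation of ComEC's processing and transport functions.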